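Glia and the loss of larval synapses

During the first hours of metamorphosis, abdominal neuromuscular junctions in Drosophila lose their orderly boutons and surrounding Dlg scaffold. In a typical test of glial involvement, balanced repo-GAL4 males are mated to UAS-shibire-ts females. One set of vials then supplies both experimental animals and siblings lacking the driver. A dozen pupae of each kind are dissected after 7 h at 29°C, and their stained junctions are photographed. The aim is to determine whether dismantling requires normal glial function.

These siblings differ in two respects: shibire expression and possession of the driver chromosome. The second can matter more than the first. Animals carrying only repo-GAL4 may retain some 50-70% of their junctions, although UAS-only animals show almost no postsynaptic arrest. Even arrest at three-quarters of experimental junctions could therefore be background. It is not known whether GAL4, its insertion site or linked variants are responsible.

1. **Start three crosses at once.** Mate the driver to UAS-shibire, and mate each of those stocks to the background strain. Never leave the driver-only cross for later, when it is easily forgotten.
2. **Prepare an alternative.** Test Gliotactin-GAL4 without an effector as early as possible.
3. **Match the conditions.** Rear at 18°C and place white prepupae from every cross at 29°C together.
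4. **Score each side separately.** At 7 h, inspect muscle 4 in segment A3. The postsynaptic side is arrested if Dlg fully encircles the boutons and lacks filopodia. The presynaptic side is arrested if HRP reveals two or more distinct boutons still joined. Some presynaptic arrest can occur even in UAS-only animals.
5. **Estimate the excess.** Take the higher of the two control proportions away from the experimental proportion. Resample animals, with their junctions kept together, to obtain a confidence interval.
6. **Correct a high baseline.** Backcross the driver or use another, since larger samples leave the maximum measurable effect unchanged.
7. **Verify the finding.** Repeat with an independent driver of low baseline and confirm normal developmental timing. Image glial processes at 2-5 h, remembering that they can persist without shibire.

Knowledge of these baselines comes from one laboratory, so no standard figure should be subtracted. If the local driver-only value is near zero, the sibling comparison is adequate. A confirmed excess supports a glial contribution, but establishes neither its size nor a role for engulfment.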